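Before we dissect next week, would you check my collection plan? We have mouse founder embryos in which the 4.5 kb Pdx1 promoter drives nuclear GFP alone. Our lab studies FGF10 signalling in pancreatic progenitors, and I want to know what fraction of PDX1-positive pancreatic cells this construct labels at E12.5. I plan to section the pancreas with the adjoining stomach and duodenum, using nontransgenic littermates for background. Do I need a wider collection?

Your construct encodes only GFP, which neither signals to neighbouring cells nor maintains progenitors. Wider collection becomes necessary when this promoter drives something like FGF10. That cargo can apparently preserve lung cells that express Pdx1 weakly and briefly, producing lasting expression and malformation, so each lung lobe needs examining. GFP supplies no such feedback, and any faint label elsewhere would not alter a count made within the pancreas. Go ahead as planned.

1. Genotype the embryos and fix all the gut blocks under the same conditions.
2. Take evenly spaced sections through both dorsal and ventral pancreatic buds.
3. Stain for GFP and PDX1, with a nuclear counterstain.
4. Set the GFP threshold on nontransgenic pancreas and keep the imaging settings constant.
5. Divide the number of double-positive nuclei by the total number of PDX1-positive nuclei.

Give the fraction for each founder separately, because insertion site, copy number and mosaicism can all change labelling. Limit your description of the pattern to the organs you examined.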